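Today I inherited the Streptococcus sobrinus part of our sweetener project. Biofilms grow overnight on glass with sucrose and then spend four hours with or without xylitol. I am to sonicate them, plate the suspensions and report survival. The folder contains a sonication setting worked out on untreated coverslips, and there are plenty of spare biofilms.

That setting may be too mild. In S. mutans, xylitol can toughen biofilms within hours, apparently through a lectin binding cells to matrix. Leftover clumps would each yield one colony, mimicking killing. For S. sobrinus this is only a possibility, so I will test it. I will give treated and untreated spares 4, 8, 12 or 16 ten-second pulses, photograph three fields each, and divide the area of objects larger than pairs by total cell area. Every group will get the shortest routine that disperses the toughest one, provided control viability holds.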